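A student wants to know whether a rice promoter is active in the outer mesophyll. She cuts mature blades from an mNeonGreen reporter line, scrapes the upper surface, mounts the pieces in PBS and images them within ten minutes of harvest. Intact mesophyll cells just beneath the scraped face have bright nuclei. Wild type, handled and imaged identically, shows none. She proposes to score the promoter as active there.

Question 1. When does preparation put this reporter's signal at risk?

It fades when rice blades are fixed and cleared in ClearSee, even with scraping or overnight fixation.

Question 2. Could that loss affect her images?

No. Her pieces went straight from the plant into buffer and were viewed alive, so they met neither fixative nor clearing solution.

Question 3. How should she score them?

She should make the ordinary comparison with wild type at equal depth and settings. The nuclei stand above background, so she can record activity in the outer mesophyll.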